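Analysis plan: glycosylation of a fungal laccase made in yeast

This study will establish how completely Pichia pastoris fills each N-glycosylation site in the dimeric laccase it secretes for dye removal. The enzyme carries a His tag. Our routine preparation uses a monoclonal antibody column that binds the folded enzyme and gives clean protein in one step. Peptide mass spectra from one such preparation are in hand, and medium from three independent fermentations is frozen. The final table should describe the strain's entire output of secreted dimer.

The primary estimate will come from tag-purified dimer. An antibody that requires a particular fold may retain a better-glycosylated subset, raising occupancy by around 20 percentage points or more, even at sites remote from its epitope. Replicate antibody preparations would share that error.

1. Medium from each fermentation will be divided between the antibody column and nickel resin.
2. The nickel eluate will undergo size exclusion, since the tag also captures other oligomeric states. A native gel will check the dimer's size, although it cannot establish correct folding.
3. Both preparations will be digested and measured identically. Occupancy will be calculated as glycosylated signal divided by glycosylated plus unglycosylated signal.
4. At each site, the difference between routes will be compared with the variation between fermentations. Sites will not be averaged, because a few large differences could disappear.

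Every value will carry its purification route, and the existing spectra will be reported as antibody-bound enzyme. Evidence for this bias is narrow and comes from another protein, so our paired comparison will determine its size and direction here.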